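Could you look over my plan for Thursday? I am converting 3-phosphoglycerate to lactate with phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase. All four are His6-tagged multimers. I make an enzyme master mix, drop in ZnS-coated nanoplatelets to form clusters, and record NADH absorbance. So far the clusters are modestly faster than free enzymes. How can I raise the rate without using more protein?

Replace the master mix with separate additions. Start with buffered platelets, then add mutase, enolase, kinase and dehydrogenase, mixing gently and waiting 10 minutes after each. Rapid, tight binding probably locks in neighbors, so expect reaction order to outperform your mix and the reverse to underperform it.

Also try supplying a quarter of the platelets before each enzyme. That adds flux on quantum dots but is unproven on platelets.

Findings differ between labs, so run both against premixed and platelet-free controls in unshaken triplicates, matching enzyme concentrations and final incubation. Keep the fastest.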